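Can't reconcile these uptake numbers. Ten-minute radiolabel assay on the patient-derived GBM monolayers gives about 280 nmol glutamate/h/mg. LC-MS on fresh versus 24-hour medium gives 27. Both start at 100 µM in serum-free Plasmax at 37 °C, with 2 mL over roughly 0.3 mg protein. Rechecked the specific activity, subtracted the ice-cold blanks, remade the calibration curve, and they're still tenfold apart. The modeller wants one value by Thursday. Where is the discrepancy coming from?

Your 24-hour wells have almost certainly run out of glutamate. Two millilitres at 100 µM contains 200 nmol, so the highest rate that assay could report is 200 ÷ 24 ÷ 0.3, or about 28 nmol/h/mg. Your 27 is essentially that ceiling. At the radiolabel rate, the cells would take up 84 nmol an hour, using the whole supply in about 2.4 hours if they kept that pace. That's plausible for serum-free GBM monolayers, which can express the high-affinity astrocytic transporter SLC1A2. Not all cultures clear glutamate this way, so check the raw 24-hour concentration, which should be around 3 µM.

That doesn't make 280 the net consumption rate, though. Radiolabel measures inward transport, while LC-MS measures uptake minus release, and GBM cells, particularly serum-grown lines, can export substantial glutamate through xCT in exchange for cystine. A short time course will show how much that matters:

- Use triplicate wells under the same conditions, with warm, CO2-equilibrated Plasmax and cell-free controls.
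- Take 20 µL at 0, 10, 20, 30, 60, 120 and 180 minutes for LC-MS, then measure protein in those wells.
- Fit the early, roughly linear portion, up to about 20% depletion, correcting for the volume removed.

If net uptake is near 280, glutamate should fall to about 80 µM by 30 minutes. A much smaller fall points to simultaneous release. If you have 13C5-glutamate, substitute it at 100 µM to see labelled uptake and unlabelled release in the same samples.

Give the modeller that early net rate if the model needs an exchange flux at 100 µM. If you can't get instrument time before Thursday, send 280 nmol/h/mg with its uncertainty, labelled as initial influx and an approximate upper bound on net uptake. The 27 is only appropriate as a supply-limited daily average for that feeding schedule. If glutamate is gone by three hours, tell the modeller that daily feeding gives a brief pulse followed by about 21 hours near zero.

Check the other nutrients in the 24-hour dataset before sending those too, since any that are mostly depleted will also understate the initial rate.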